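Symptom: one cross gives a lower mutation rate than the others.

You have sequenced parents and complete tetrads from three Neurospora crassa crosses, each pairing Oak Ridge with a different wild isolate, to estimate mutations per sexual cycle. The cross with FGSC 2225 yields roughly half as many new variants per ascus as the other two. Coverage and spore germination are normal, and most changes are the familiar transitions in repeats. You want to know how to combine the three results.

The usual calculation divides all mutations by twice the number of asci, which wrongly treats every wild-type parent as capable of repeat-induced point mutation (RIP). FGSC 2225 (Mauriceville) is a natural rid mutant. Expect its genome to gain a handful of mutations per cycle, where a proficient genome gains on the order of a hundred. Its partner does not rescue it, but supplies enough RIP mutations to make the pooled spectrum look normal.

To fix the estimate:

1. Trace every 2:2 mutation to a parent through neighboring polymorphisms, counting it once per ascus.
2. Correct counts for simulated recovery in duplicates, their 400 bp flanks and other sequence.
3. Divide each parent's corrected total by the asci from its cross.
4. Inspect rid and the mutation pattern in every parent. Active RIP puts about nine mutations in ten within duplicates, mostly as clustered C-to-T or G-to-A changes.
5. Summarize only proficient genomes, giving their range, and report deficient ones apart.

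Evidence on Mauriceville is limited and the loss may be incomplete, so examine its repeats for residual clusters.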